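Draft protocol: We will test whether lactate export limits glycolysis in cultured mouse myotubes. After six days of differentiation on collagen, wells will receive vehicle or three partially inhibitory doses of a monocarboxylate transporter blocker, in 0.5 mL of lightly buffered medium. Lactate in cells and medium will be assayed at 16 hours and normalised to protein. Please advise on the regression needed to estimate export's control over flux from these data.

Comments: The analysis would treat a dose as a known restriction on flow, although the pool feeding that flow is free to change. Such pools tend to swell until outflow recovers. When outflow stays low, the producing reactions may be responding to something other than the restriction.

In pancreatic cancer lines, rising lactate can largely overcome partial transporter inhibition, and slight intracellular acidification slows glycolysis directly. If myotubes behave similarly, a flat regression could be mistaken for drug failure, and a falling one for export limitation, even with raised cell lactate apparently confirming it.

For myotubes this is only a suspicion. Results already conflict among cancer lines, and lactate itself slows glycolysis in mouse T cells. Dose and cell lactate cannot distinguish these outcomes, so collect the variables that can:

1. Measure intracellular pH at every dose with a calibrated ratiometric dye, favouring doses that leave it steady.
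2. Determine permeability from the initial pH rise after a five-minute load with 30 mM lactate, allowing for buffering capacity and driving force. Exchange solutions quickly, with drug in both.
3. Strengthen the medium's buffering, sample across 16 hours, and test tolerance to 20 mM added L-lactate at matched pH.
4. Regress relative sustained flux on relative permeability. If intracellular pH falls, first vary medium pH without drug to see how much loss acidity alone explains.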